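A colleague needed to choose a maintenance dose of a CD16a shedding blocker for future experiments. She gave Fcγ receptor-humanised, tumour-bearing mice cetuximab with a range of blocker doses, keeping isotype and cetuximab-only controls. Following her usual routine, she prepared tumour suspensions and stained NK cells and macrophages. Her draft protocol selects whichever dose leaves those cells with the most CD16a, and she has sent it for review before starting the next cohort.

This ranking could favour an inadequate dose. Successful combination treatment can reduce intratumoural CD16a, probably through changes in synthesis or internalisation, so brighter cells need not mean better blockade.

She should bleed the next cohort and determine the percentage of blood NK cells carrying CD16a, gating them without CD16. After verifying a fall from isotype to cetuximab alone, she should look for doses that prevent that fall. Using this readout to rank doses goes beyond the limited evidence, so she should first check in a pilot that rescue is reproducible.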